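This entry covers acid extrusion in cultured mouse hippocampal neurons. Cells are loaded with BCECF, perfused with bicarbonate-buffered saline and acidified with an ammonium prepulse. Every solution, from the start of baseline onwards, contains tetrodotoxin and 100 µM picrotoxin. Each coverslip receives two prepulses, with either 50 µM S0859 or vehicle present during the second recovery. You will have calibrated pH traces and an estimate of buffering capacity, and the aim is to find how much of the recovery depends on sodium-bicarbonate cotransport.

S0859 can block GABA-A responses at this concentration, which confounds experiments whose readout depends on those receptors. Here picrotoxin blocks them throughout both recoveries, so S0859 has no appreciable GABA-A current left to remove. Analyse the traces in the usual way, without additional receptor tests.

1. Measure the recovery slope, dpH/dt, at the same intracellular pH after each prepulse. Acid extrusion depends strongly on pH, so unmatched values can create a false drug effect.
2. Calculate flux as J = β × dpH/dt, where β is total buffering capacity at that pH. Include the bicarbonate contribution, because leaving it out underestimates flux.
3. Divide the second flux by the first for each coverslip. This ratio, R, allows for differences in starting transport activity.
4. Calculate the inhibited fraction as 1 − R_drug/R_vehicle. The vehicle term corrects for changes caused by time and repeated acid loading.
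5. Summarise across independent cultures, because cells on one coverslip share their conditions.
6. Report the S0859-sensitive flux as the pharmacological estimate of cotransport. Do not assign it to one isoform, because the drug does not distinguish among them.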